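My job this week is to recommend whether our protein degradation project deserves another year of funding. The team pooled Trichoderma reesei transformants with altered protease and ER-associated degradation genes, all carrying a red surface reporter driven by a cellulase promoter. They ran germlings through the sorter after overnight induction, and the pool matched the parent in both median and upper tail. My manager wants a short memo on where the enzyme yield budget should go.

Degradation probably restricts output only under heavy secretion, so improved clones can look ordinary as germlings. That explanation is still a hypothesis, but this overlap cannot justify cancellation.

Before writing, I'll request roughly three days of cellulose induction for both pool and parent, followed by wall digestion in osmotically stabilized buffer. The protoplasts will fit the nozzle and should still fluoresce despite the reporter's surface anchor. We'll sort any that outshine the parent, regenerate them and assay secreted enzyme. If the populations still coincide, I want a later harvest before advising cuts.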